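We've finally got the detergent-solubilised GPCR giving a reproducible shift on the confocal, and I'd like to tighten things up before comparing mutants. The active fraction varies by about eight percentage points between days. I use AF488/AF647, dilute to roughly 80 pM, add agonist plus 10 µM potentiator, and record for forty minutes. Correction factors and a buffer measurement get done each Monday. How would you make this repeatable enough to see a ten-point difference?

I'd run wild type alongside the mutants every day and compare within-day differences.

1. Check alignment and correction factors daily with two DNA FRET standards.
2. Record daily blanks containing detergent and agonist, with and without potentiator, since their fluorescence can skew populations. Estimate and subtract each channel's background within each run too. If the potentiator raises the background, lower the dose and check that it still saturates for each mutant. If yours is BINA on mGlu2, try 1 µM with saturating glutamate, since 10 µM can obscure bursts under 488 nm excitation.
3. Fix temperature, incubation time, DMSO and detergent concentration (above its CMC), using single-use aliquots and saturating agonist.
4. Dilute just before recording into sealed, passivated chambers. Compare the first and last ten minutes, and use shorter runs on fresh dilutions if they differ.
5. Collect at least 2,000 doubly labelled bursts, keeping selection criteria and state boundaries fixed.

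Use independent preparations in random order. Five paired repeats should resolve ten points if the differences have a standard deviation of five points. Allow eight repeats if it's nearer eight.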